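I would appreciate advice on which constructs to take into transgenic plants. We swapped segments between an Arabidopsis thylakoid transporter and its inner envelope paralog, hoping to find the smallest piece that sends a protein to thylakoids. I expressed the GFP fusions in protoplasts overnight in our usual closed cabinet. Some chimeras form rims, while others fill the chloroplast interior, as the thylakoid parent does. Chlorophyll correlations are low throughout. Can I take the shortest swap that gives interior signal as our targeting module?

Before transforming plants, retest the interior constructs and both parents in light. In a dark cabinet, import proceeds while thylakoid delivery can stop. That makes your images useful for distinguishing envelope retention from release into the stroma. However, a segment can bring about release without being sufficient for thylakoid delivery, and darkness can make it look identical to a complete targeting module.

1. Raise donor plants with a 12-hour day that runs through your night. You will get more healthy cells when the incubation coincides with their light period.
2. Transfect each construct together with an inner envelope marker, which lets you tell stroma from envelope when chlorophyll overlap is low. Prepare a soluble stromal marker sample too.
3. Wash the cells and plate each sample twice in W5. Leave one plate dark and put the other at the plants' growth intensity, a reasonable starting point, for 12 hours at 22 °C.
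4. Record around 16 cells per plate, separating GFP and chlorophyll spectrally if possible. Compute Pearson correlations against both references. Expect roughly 0.7 with chlorophyll for thylakoids, about zero for stroma, and high marker correlation for envelope.
5. Examine the controls first. The thylakoid parent should join chlorophyll in light while the stromal marker stays apart. This matters because the light requirement has been established only for one overexpressed protein and its truncations. If your parent never reaches thylakoids, the assay cannot select your module.
6. Choose the shortest swap that follows chlorophyll in the lit cells. One that remains stromal under both conditions supports release only.

For an early hint, give dark-incubated cells five hours of light, adding cycloheximide at the outset if you want to see whether the existing protein moves. That shortcut has less support, so base months of plant work on the full comparison. Confirm insertion biochemically before describing the chosen chimera as integrated.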